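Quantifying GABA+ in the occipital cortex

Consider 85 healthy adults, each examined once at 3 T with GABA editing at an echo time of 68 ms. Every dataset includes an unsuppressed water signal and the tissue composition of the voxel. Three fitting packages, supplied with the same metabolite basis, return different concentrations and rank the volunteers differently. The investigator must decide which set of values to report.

The decision turns on where each package puts signals missing from its basis. These include macromolecules, which make up about half the 3.0 ppm peak, and a neighbouring feature at 3.2 ppm. A constrained model leaves visible residual peaks. A permissive model may broaden GABA across both, earning the smallest residual while probably overestimating GABA+ and obscuring individual differences. A pliable baseline may instead climb into the peak and remove real signal.

Therefore, draw the group-mean data, components, baseline and residual together. Prefer a fit whose GABA stays clear of 3.2 ppm and whose baseline stays level, however untidy its residual. Better still, add a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, keep the baseline stiff, and report the Gaussian plus GABA. Inspect this fit too, since the new component can also spread.

Finally, rank-correlate water-referenced estimates, before tissue correction, with grey matter fraction. Grey matter is richer in GABA, so distrust a package that remains clearly weaker when volunteers are bootstrapped. This correlation is only a proxy for accuracy and should be read alongside the plots.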